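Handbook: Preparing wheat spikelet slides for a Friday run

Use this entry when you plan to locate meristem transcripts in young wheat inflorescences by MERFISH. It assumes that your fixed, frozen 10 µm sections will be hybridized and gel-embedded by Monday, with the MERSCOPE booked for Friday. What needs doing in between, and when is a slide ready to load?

1. Carry spare sections along, since replicates differ in transcript capture.
2. On Monday, start one day at 47 °C in clearing buffer with proteinase K to digest proteins.
3. On Tuesday, switch to enzyme-free clearing buffer at 37 °C. One to four days is workable, so Friday fits.
4. On Friday, check autofluorescence, photobleaching for 3 hours if it is high. Apply DAPI and PolyT, and verify stained nuclei.
5. Expect to see the tissue still. These sections give good data without turning transparent, so keep your booking, image them, and pick the best afterward.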